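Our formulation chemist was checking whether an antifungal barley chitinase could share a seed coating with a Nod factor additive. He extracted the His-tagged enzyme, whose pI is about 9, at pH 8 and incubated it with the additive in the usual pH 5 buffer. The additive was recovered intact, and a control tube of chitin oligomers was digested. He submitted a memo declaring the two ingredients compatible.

Chitin oligomer digestion can persist under conditions that leave Nod factor cleavage undetectable, so the memo is premature. He should extract again at pH 7.5, immediately mix the eluate with an equal volume of glycerol, and neutralise it with acetate. He should then challenge the additive with fresh enzyme in phosphate at pH 7.0, diluting the imidazole strongly and omitting dialysis. Only one chitinase underpins this advice, and the essential change is unidentified, so he should make them all and compare pH 5, 6 and 7 if the additive still survives.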